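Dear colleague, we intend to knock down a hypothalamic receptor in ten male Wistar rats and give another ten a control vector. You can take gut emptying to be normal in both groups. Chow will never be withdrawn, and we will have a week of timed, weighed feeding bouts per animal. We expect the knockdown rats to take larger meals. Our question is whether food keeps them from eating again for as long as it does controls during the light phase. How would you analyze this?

I would compare their waits at equal gut fullness. The standard satiety ratio, the first interval divided by the first meal's size, mispredicts waits across meal sizes in freely fed male Wistar rats on daytime chow. Fullness predicts them better, which matters when your groups may eat different amounts per meal.

First, start each rat at zero after a long pause and carry its fullness x through every bout, including the night ones:

x_start = max(0, √x_previous_end − 0.00055 × gap/2)²

x_end = x_start + grams eaten

The gap is the time in seconds since eating stopped, and the constant is the one for male Wistars on chow.

Next, select the light-phase meals. Pool the knockdown rats and fit interval = a + b × fullness at meal end, then do the same for the controls. Individual waits will scatter widely around both lines, so get your uncertainty by resampling whole rats.

Finally, pick fullness values that both groups actually reach, and report the difference in predicted interval at those values.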